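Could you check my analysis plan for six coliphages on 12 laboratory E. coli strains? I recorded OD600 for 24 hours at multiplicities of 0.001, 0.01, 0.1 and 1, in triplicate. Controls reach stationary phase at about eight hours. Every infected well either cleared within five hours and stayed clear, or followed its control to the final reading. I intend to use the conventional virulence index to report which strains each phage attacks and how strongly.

Your plan suits these data. The conventional index understates host range when a phage lyses cultures only after the control has become stationary, and such a screen needs a fixed 24-hour integration. In your plates, all clearing happened within five hours, and the other wells never departed from their controls. Ending at the plateau therefore leaves no lysis uncounted.

1. Subtract the medium blank from all readings.
2. Find the onset of stationary phase in each strain's uninfected control, which will be near eight hours. Use that endpoint for every well containing that strain.
3. Calculate the area from infection to that endpoint with the trapezoid rule. For each interval, multiply the mean of the two readings by the time between them, then add the products.
4. At each multiplicity, calculate the local virulence as v = 1 − (infected area / control area). A value near zero means no effect, while a value near one means almost immediate suppression.
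5. Plot v against log10 of the multiplicity, from −3 to 0. Divide the area under this plot by 3, its theoretical maximum, to obtain the virulence index.
6. Do this for each replicate and report the mean and spread. Score the controls against one another as well, to see how far from zero noise alone can take a value.
7. List a strain as suppressed when its score clearly exceeds that noise, and check that the list matches the wells you saw clear. Among those pairs, a higher index indicates faster killing or activity at a lower dose.
8. Confirm the positives by plating serial dilutions, ideally of purified phage, and looking for individual plaques.

State the medium, temperature, starting density, multiplicity range and endpoints with your results, because indices are comparable only under matching conditions. Describe the negatives as showing no suppression in broth, since some phages form plaques on strains that they fail to suppress in liquid.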